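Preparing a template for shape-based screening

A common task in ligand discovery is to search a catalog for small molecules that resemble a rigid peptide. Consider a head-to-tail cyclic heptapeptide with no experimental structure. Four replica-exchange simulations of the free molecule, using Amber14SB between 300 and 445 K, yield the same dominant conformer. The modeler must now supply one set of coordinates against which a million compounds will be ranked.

Every ranking inherits the template's errors, and repetition alone cannot validate the template. Ring closure can make adjacent ψ rotations interdependent, creating a barrier that identical simulations all fail to cross.

The conformer should therefore be challenged. Look for reversible torsional transitions to competing clusters, and extend the ladder upward with everything else fixed. A falling population at 300 K suggests a kinetic trap. Changing the sampler and borrowing Amber96 ψ parameters provide two further, separate tests.

The template itself is best taken from a consensus, because artifacts usually vary among protocols while the native conformation keeps appearing. Run Amber96 and Amber14SB in generalized Born solvent, each by replica exchange and simulated tempering. Omit the first 10%, combine equal numbers of 300 K frames, and superimpose the backbones. Apply HDBSCAN to the coordinate principal components holding 80% of the variance, and select the largest cluster's centroid.

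This chiefly guards against an unlucky protocol. It is untested for bound or N-methylated peptides, so assay a few top-ranked compounds before buying many.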